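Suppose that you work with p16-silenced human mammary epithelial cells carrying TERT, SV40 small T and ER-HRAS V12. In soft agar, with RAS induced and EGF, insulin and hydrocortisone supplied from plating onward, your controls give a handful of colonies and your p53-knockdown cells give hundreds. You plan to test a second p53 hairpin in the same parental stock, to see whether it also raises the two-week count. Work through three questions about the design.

**What should you look at first?** Look at the gap between the existing lines. Controls form few colonies and knockdown cells form many, so the assay detects p53 loss.

**When would the feeding need changing?** Continuous supplements can let these cells form many colonies despite intact p53, so that knockdown adds little. Withholding all three for the first three days is then a workable response. Your sparse controls show that this is not happening.

**How should you test the second hairpin?** Plate it beside both existing lines, with supplements present throughout as usual.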